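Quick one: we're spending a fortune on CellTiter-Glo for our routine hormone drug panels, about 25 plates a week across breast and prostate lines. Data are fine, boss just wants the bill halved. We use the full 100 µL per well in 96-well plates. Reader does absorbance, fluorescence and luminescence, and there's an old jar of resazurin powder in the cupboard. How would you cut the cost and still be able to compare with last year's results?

Keep CellTiter-Glo and use half as much. Grow and dose the cells as usual, then remove medium to leave 50 µL and add 50 µL of reagent. That preserves the recommended 1:1 ratio, last year's culture conditions and the ATP readout. Equilibrate plates to room temperature for 30 minutes beforehand, shake for two minutes after adding reagent and read ten minutes later. Pipette gently with loosely attached lines such as LNCaP.

Before switching, run both volumes side by side on three occasions with a reference drug for each line. Compare percent of vehicle, IC50 and maximum inhibition, since raw luminescence will change. If the differences sit within last year's run-to-run variation, carry on, keeping that reference drug in every run. Freeze leftover reagent in aliquots, and ask for a bulk quote too.

For bigger savings, 384-well plates with 25 µL of culture and 25 µL of reagent cut use by three quarters, but you would need to reoptimise seeding.

Resazurin costs almost nothing, but it measures reducing activity, which hormone drugs can shift differently from ATP, so I'd reserve it for new projects. In prostate monolayers in stripped serum, abiraterone acetate and enzalutamide can raise dye reduction per cell, making an inhibitor look like a growth stimulant. To try it, filter a 0.15 mg/mL solution in PBS, add 20 µL per 100 µL and read fluorescence at 560/590 nm after one to four hours. Check that the old powder gives a blue solution with low blanks, and validate against cell counts or DNA across each drug's dose range, since blanks and untreated standard curves won't reveal that bias.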